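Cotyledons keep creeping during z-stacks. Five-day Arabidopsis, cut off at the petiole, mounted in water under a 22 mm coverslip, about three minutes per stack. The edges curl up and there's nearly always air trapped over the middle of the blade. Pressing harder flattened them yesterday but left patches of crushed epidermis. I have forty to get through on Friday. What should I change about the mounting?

Give the coverslip a support and mount in something that wets the cuticle. At present the cotyledon is probably bearing the weight and shifting as the water evaporates, while the curled blade holds a bubble.

- Put four dabs of vacuum grease under the coverslip corners. Press them down gradually under a dissecting scope until the glass just touches the blade. Double-sided tape also works, but start with two layers, since one is usually thinner than the cotyledon.
- Use water with about 0.01% Silwet L-77 or Tween 20, and dip each cotyledon for 30 seconds first. Wet the coverslip too, and lower it from one edge.
- Trim off the petiole stub, which props up the blade and acts as a pivot. If the edges still curl, nick the margin with a fresh razor and image away from the cut.
- Wick off excess liquid, close the edges with grease, and allow five minutes to settle. You only need one flat patch, so leave the rim slightly curled.

If air persists, try perfluorodecalin, which wets the surface and fills the air spaces. Do any propidium iodide staining beforehand, because the dye won't dissolve in it. If movement persists, lay the cotyledon on a thin 1% agarose pad, imaging side towards the coverslip. The pad grips and cushions it.

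Try three spare cotyledons before Friday, imaging the same plane before and after a stack. If dust on the glass moves along with the cells, check the slide clamp and let the microscope warm up for an hour. If only the tissue moves, lower the coverslip a touch. Restricting the stack to the epidermis will also leave less time for drift.

On the day, mount four or five at a time and let the next slide settle while you image, keeping the remaining seedlings on their closed plate. Forty stacks is two hours of scanning, so book about four.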